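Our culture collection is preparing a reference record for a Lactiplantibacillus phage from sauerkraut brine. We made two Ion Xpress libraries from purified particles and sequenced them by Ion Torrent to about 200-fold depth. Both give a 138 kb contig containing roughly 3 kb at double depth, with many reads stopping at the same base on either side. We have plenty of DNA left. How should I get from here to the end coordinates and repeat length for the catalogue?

Use the reads to choose candidate ends, and use your remaining DNA to establish them. Reads show where library fragments stop. If the outermost DNA is lost or poorly represented, the read stops and the depth boundary both retreat into the repeat, and a second library made the same way can agree perfectly. One end can be right while the other falls about 75 bp short.

1. Check that reads bridge the two ends of the contig. Terminal repeats usually collapse into a circular assembly, which the assembler opens at an arbitrary point.
2. For every position, divide the mean depth of the following 100 bp by that of the preceding 100 bp. Look for a local maximum above 1.8 and then a minimum below 1/1.8. At each, one window must exceed 1.8 times the genome's mean depth.
3. Tally read edges by position, and choose the strongest peak near each boundary.
4. Design an outward-facing primer for each candidate, inside the repeat and 150–250 bp away. Sanger-sequence the virion DNA itself, reading well past both predictions. A PCR product would show only its own ends.
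5. In each trace, find where the signal roughly halves and an untemplated A appears. The polymerase has run off one repeat copy there, while the other copy continues into the genome. The base before that A is the terminus.
6. Recalculate the repeat length from the two confirmed coordinates, counting both terminal bases.

If the record must go out first, label both coordinates approximate, note that either end could lie roughly 75 bp further out, and list the length as a likely minimum. Do not turn peak width or library agreement into an error margin. A close relative with verified termini may reveal a shortfall.

The evidence for this offset is limited and its cause is unknown, so 75 bp is neither a correction nor a ceiling. Your own traces will show whether your phage is affected.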